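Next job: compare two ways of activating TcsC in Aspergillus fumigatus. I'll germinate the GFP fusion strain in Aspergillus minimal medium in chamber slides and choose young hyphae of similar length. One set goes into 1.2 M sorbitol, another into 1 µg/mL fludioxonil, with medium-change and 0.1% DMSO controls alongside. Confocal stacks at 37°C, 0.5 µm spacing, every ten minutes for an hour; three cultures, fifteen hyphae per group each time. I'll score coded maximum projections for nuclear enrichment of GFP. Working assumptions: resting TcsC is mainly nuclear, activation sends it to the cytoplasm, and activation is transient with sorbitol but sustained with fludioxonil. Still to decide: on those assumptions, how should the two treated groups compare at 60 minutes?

Both treatments should initially move GFP-TcsC from the nuclei into the cytoplasm, so the early frames may look alike. What separates them later is whether the stimulus persists. In sorbitol, the hyphae accumulate glycerol and other compatible solutes and regain turgor, so signalling subsides even though the sorbitol is still present. TcsC can then collect in the nuclei again. Fludioxonil activates the pathway without an osmotic imbalance for the cell to correct, so making glycerol does not switch it off.

The main thing to weigh is whether an hour is long enough for the transient response to fade. The groups would still look alike if recovery in sorbitol had not begun by then. Fungal osmotic signalling generally peaks within minutes and declines over tens of minutes, and nuclear import is fast by comparison. Since 1.2 M sorbitol is a strong stress, recovery may be incomplete, but it should be under way. The ten-minute series will show its course and distinguish a return to the nuclei from a failure to leave them.

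I'll compare each treatment with its own control, using the three cultures as replicates. Both the medium-change and DMSO controls should remain nuclear. At 60 minutes, nuclear enrichment should be higher in the sorbitol group, having returned partly or fully towards the resting pattern, while GFP-TcsC in the fludioxonil group should remain largely cytoplasmic.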